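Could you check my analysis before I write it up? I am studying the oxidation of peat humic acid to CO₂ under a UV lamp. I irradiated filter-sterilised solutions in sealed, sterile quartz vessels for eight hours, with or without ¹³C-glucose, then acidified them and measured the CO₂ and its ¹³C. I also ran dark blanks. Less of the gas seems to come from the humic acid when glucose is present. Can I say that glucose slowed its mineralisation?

Yes, provided the difference holds across replicates. In living soil, microbes can respire sugar while degrading organic matter for nitrogen, so judging decomposition also requires ¹⁵N pool dilution. Your vessels are sterile, so nothing is switching food or foraging for nitrogen, and standard partitioning answers your question.

Correct for the dark blanks. Then, with A as atom% ¹³C, calculate humic CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Subtract the irradiated glucose-free control, and report a negative difference as slower photochemical conversion to CO₂ over those eight hours.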